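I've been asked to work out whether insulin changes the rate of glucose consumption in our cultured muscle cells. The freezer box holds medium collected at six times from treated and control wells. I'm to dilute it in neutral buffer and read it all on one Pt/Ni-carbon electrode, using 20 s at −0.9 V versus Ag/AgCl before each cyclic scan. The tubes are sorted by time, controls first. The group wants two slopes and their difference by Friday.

Those slopes depend on constant sensitivity. If the electrode fades as I work through the box, I'll count that as consumption, and the treated wells will read lower just for coming last.

So what keeps it steady? Platinum makes me think of oxidative cleaning, but here it mainly provides hydroxide. Nickel oxidizes the glucose and probably retains gluconate while it stays oxidized. That would explain why even 0 to +0.2 V hurts reuse. I can't count on the −0.9 V pulse, since the signal declines despite it.

I'll finish every scan with 60 s at −0.2 V in the same unstirred sample, then replace the liquid and pulse again. Since that setting isn't firmly established, I'll first try it, neighboring potentials and no hold on separate electrodes with my highest standard. I'll judge drift from raw currents too, as a peak ratio could mask it.

Then I'll condition with five buffer cycles, calibrate, and shuffle the tubes. I'll fit slopes only once blanks, spikes and repeated standards hold up.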